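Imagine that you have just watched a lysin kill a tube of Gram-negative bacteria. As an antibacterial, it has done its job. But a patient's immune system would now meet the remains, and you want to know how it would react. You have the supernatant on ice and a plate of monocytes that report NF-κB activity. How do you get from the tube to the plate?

Your hand probably goes to a syringe filter. Yet that step can make an inflammatory sample look just like buffer. We suspect that lysin sticks bacterial fragments together and the membrane catches them, though the evidence is slim.

So let the enzyme do the sterilizing, and verify it on agar. Neutralize the lysin in an aliquot, spread 100 microliters, and insist on zero colonies after at least a night at 37 degrees. Give your monocytes the unfiltered liquid, with a filtered share in neighboring wells. The first answers your question, and the second shows what filtering costs.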